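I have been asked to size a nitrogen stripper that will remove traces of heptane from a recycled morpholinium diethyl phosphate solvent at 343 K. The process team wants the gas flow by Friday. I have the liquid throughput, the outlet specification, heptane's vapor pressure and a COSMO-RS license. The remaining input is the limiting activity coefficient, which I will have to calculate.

Minimum gas flow scales as 1/γ∞, so my choice of level sets the answer. BP-TZVPD-FINE overshoots alkanes about tenfold in such liquids, which would leave me badly short of nitrogen. Its strength is alcohols, ketones and ethers. For heptane I will start with inexpensive BP-SVP-AM1, which is usually nearest though low, while BP-TZVP falls further below. Labs disagree on this, so I will compare all three against measured alkane values for this anion, keep the smallest root mean square of ln(predicted/measured), and test the design against a twofold error.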